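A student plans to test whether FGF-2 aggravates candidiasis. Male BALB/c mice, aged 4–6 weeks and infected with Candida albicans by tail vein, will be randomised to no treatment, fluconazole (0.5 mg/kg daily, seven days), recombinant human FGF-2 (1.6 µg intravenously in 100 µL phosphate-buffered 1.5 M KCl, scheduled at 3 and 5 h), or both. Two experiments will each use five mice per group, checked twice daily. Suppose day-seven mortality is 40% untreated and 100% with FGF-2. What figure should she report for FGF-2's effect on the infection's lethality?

Before attributing those deaths to candidiasis, consider what the injection would do to a healthy mouse. The protein itself is an unlikely killer. Human and mouse FGF-2 are very similar, and 1.6 µg, roughly 0.1 mg/kg, might briefly lower blood pressure but should be tolerated.

The vehicle is much more serious. Each 100 µL of 1.5 M KCl contains 150 µmol of potassium, or roughly 8 mmol/kg in an 18 g mouse, several times the intravenous dose used for euthanasia under anaesthesia. Even spread through about 4 mL of extracellular fluid, it would add nearly 40 mM to a normal level of around 5 mM. I would expect cardiac arrest during or just after the first injection in both FGF-2 groups, regardless of infection or fluconazole. The untreated mice receive no vehicle, so the comparison cannot isolate FGF-2.

She should report no figure for FGF-2's effect. The apparent 60 percentage point increase, or 2.5-fold risk, would reflect potassium poisoning. Please have her correct the formulation before injecting any animals, by exchanging the protein into ordinary phosphate-buffered saline or buying a suitable preparation. She should also give the comparison groups matched vehicle injections, include uninfected mice receiving FGF-2, and observe the animals directly after dosing.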